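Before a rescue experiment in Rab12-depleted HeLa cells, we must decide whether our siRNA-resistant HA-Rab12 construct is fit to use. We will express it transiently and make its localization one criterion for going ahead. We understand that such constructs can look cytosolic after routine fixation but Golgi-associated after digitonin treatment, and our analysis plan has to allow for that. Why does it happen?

Overexpressed HA-Rab12 does look diffuse in directly fixed HeLa cells, and shows Golgi staining after extraction. Aldehyde locks soluble protein in place, while digitonin given first opens the cholesterol-rich plasma membrane and lets it drain. The best bet is that this uncovers Rab12 that was on the Golgi all along; less likely, the treatment lets it attach there or pulls it off other membranes.

We will therefore not reject the construct for haze alone. Unfixed cells will receive 40 µg/mL digitonin for 5 minutes on ice in 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES at pH 7.2. They will then be washed, fixed and stained for HA.

Since laboratories report different patterns, we will verify ours against a Golgi marker, with directly fixed cells, untransfected cells and a soluble GFP washout control in parallel.

The construct will advance to the functional rescue if extracted cells and faint, directly fixed cells both show Golgi overlap. Otherwise, we will compare it with endogenous Rab12 staining in undepleted cells before accepting or rebuilding it.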